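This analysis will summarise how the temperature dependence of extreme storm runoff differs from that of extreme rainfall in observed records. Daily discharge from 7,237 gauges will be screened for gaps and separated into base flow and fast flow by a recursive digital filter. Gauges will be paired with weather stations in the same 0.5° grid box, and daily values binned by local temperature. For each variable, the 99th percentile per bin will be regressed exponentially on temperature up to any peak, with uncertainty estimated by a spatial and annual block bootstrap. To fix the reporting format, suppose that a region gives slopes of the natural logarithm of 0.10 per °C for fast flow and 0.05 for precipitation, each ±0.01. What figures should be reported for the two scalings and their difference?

I'll follow the water first. Precipitation lands, and some evaporates, some recharges soil and groundwater, and some waits as snow. The remainder reaches the gauge, where the filter assigns its slowly varying part to base flow and leaves the rest as fast flow.

Could that split manufacture the result? Another filter would remove a different amount, but a constant proportional change moves only the intercept of a logarithmic fit. To erase a slope gap of 0.05 over, say, 15°C, the retained fraction would have to be distorted about twofold between the cold and warm ends. At the 99th percentile, storm peaks usually stand well above base flow, so reasonable filters should differ much less than that. I would expect a modest shift in slope, with the contrast surviving.

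Next the flow is assigned a temperature. Snowmelt and travel time can place water in a different bin from the precipitation that supplied it, and soil wetness changes how much arrives. Those effects could contribute substantially in some regions, but they belong to the observed temperature dependence being summarised. They would undermine the figures only if I presented them as a forecast of warming. The fit then leaves behind any bins beyond the peak, so its temperature range should accompany the result.

Finally, the slope becomes a percentage through 100 × (exp(b) − 1). That gives 10.52 and 5.13, with the uncertainty multiplied by exp(b).

I would report 10.5 ± 1.1% per °C for fast flow and 5.1 ± 1.1% per °C for precipitation, a difference of 5.4 percentage points per °C, or 0.05 per °C in log slope. The difference carries about ±1.5 points if the errors are independent. Since both variables share storms and years, I would take its final interval from paired bootstrap differences, which will probably be narrower. Fast flow scales about twice as steeply over the fitted range.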